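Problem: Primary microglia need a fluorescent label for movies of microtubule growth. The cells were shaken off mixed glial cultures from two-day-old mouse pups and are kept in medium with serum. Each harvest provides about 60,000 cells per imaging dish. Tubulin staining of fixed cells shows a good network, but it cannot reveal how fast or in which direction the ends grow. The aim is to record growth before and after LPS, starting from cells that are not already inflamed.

Neonatal mouse microglia cultured in serum are readily transduced by the standard capsid AAV-DJ, and a single-stranded vector expresses in them within one to two days. Their reputation for resisting AAV suggests using mRNA, or a specialized capsid and a wait of five to seven days. Here those measures are usually unnecessary, and the wait would overrun the four-day culture window.

Solution:

1. Order single-stranded AAV-DJ, also sold as AAV2/DJ, with a CBh promoter driving a plus-tip-binding peptide fused to eGFP.
2. Seed the cells on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. Schedule all work within four days of seeding.
3. Add 5 × 10^4 vector genomes per cell. The volume is cell number × dose ÷ titer, so 60,000 cells need 3 µL of a stock at 10^12 genomes/mL.
4. Record five-minute movies two days later. Expect faint, uniform fluorescence. This suits comet tracking, so do not add virus just to brighten it.
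5. For every new lot, also try one-third and three times the dose. Count fluorescent cells and adopt the lowest dose giving discrete, trackable comets.
6. Measure Nos2, Ptgs2 and Il1b by qPCR in untreated, virus-only and LPS-treated cells. Virus alone should produce no detectable increase.
7. Confirm that labeled cells respond to 5 µg/mL LPS. Growth should turn more outward within about an hour, with track numbers peaking near four hours.

Support for this procedure comes from one laboratory, and results elsewhere are mixed, so complete steps 5 to 7 before relying on it. The best capsid and dose are not established, and normal marker levels do not exclude an interferon response. Consider mRNA or a specialized capsid if the pilot fails, or for adult, human, serum-free, slice or in vivo work.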